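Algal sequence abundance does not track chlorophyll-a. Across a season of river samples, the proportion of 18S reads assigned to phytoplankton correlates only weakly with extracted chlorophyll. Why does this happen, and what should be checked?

The main reason is that read share is a proportion, while chlorophyll is a concentration. Algae can double while their share falls if other eukaryotes increase faster, so a weak correlation is expected. Check these in order:

1. The denominator may be shifting. Remove animal, land plant and fungal reads, and see whether outliers follow high flows. Then estimate algal copies per litre by multiplying the original algal share by total 18S copies from qPCR with the same primers. In future, add a spike-in before extraction.

2. Cyanobacteria contribute chlorophyll but have no 18S. If mismatches cluster in warm, slow water, check phycocyanin, microscopy or 16S.

3. Gene copies and pigment vary independently. Dinoflagellates are often overrepresented in reads, and shaded cells contain more chlorophyll, so examine residuals by dominant group and season.

4. The chlorophyll measurement may include degraded pigment, especially after storms. Check the phaeopigment correction, and confirm that both filters came from the same mixed sample with the same prescreening.

The quickest start is to colour your existing plot by discharge and month. If copies per litre still disagree with chlorophyll, measure biovolumes in about ten samples, including the worst outliers. If cryptophyte reads are high where chlorophyll is low, check the cells for plastid fluorescence, since colourless forms may remain under algal names even after known heterotrophs are removed. For routine work, use chlorophyll as the biomass proxy and 18S to identify the taxa.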